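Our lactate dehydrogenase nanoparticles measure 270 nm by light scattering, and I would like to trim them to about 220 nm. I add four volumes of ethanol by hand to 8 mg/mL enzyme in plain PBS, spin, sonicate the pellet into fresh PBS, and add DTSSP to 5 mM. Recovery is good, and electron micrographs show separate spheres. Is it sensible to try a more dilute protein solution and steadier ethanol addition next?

Yes, start by lowering the protein concentration and making the mixing reproducible. The crosslinker would be the first suspect if it were present during desolvation, when increasing DTSSP can enlarge particles, probably by linking crowded clusters. Yours goes in after the particles have been collected and returned to buffer, so it cannot be affecting their assembly. Your micrographs also give no sign of clumping afterward. Leave the fixation as it is.

Prepare replicate 1 mL batches at 8, 5 and 3 mg/mL. Deliver the ethanol by syringe pump at 1 mL/min while stirring at 600 rpm, using the same vial shape and temperature throughout. The 8 mg/mL batches will show what controlled addition does alone, and the others will show what dilution adds. The response depends on the protein, so let those measurements guide you.

Keep sonication constant, read every sample in PBS at a similar concentration, and compare whole distributions. Choose the condition that comes closest to 220 nm while still giving acceptable recovery.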